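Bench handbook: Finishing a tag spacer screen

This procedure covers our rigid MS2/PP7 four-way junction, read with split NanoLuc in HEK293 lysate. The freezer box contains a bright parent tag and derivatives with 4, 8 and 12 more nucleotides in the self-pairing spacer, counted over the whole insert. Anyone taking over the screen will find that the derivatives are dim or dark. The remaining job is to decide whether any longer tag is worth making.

1. Extend the series to 16, 18, 20, 22 and 24 added nucleotides. Stopping now assumes that distance removed the signal, but the existing tags may simply face the wrong way.

2. Fold every tag and count its extra base pairs. Two inserted nucleotides normally make one pair here, so counting each as a helical step doubles the estimate.

3. Allow 33 degrees and 0.28 nm per pair. Additions of 8 to 12 lie around a half turn, where light can vanish. Additions of 18 to 22 approach a full turn, where distance should only weaken it.

4. Titrate each RNA, because excess lowers signal, and compare equal amounts over reporter alone. Use low-affinity SmBiT, with single hairpins and a binding mutant as dark controls.

5. Look for partial recovery, which distance cannot explain. This is the necessary check, since the rotation model rests on one scaffold family.

6. Check dark tags for misfolding and try both hairpin orders before lengthening protein linkers, which do little for poor orientation.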